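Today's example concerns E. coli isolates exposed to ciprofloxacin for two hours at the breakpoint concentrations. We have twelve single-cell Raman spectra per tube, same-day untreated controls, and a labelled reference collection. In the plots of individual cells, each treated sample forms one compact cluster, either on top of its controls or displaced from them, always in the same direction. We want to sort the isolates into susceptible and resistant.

Average the spectra in each tube and use an ordinary linear classifier. Correct the background, normalise, and subtract the matching control mean from the treated mean. Fit a regularised logistic regression to the reference differences at each breakpoint, then apply it to the unknown isolates.

When would that get you into trouble? With gentamicin or amoxicillin near the inhibitory concentration, susceptible cells can divide into groups that move in opposite directions, plus a group that stays unchanged. The shifts cancel, and the sample looks resistant. Those data call for classifying single cells with a nonlinear model and counting votes.

But recall our plots. Each sample is a single cluster, and every displacement points the same way, as we would expect for ciprofloxacin. There is no opposing response to cancel the signal. The mean represents the cells well, and averaging twelve of them cuts independent noise in that mean to under a third. One flat boundary suits this geometry.

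Finish as you normally would, by estimating accuracy on days and strains left out of the fit, and report your calls.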